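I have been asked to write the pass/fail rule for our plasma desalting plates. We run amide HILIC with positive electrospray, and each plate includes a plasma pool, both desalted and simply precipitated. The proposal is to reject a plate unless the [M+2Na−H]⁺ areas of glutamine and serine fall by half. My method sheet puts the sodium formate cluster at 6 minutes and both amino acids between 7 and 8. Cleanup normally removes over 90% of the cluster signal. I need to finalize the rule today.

Both markers elute after sodium, so good desalting could enlarge their adducts. Adduct area scales with recovery × ionization efficiency × adduct fraction. Sodium's broad band probably suppresses these ions more than it feeds them, and the remainder still forms adducts. I would expect decreases only for early, less polar amino acids such as leucine. This rule could reject good plates, so I will judge removal by the cluster at m/z 226.95 instead. Since the evidence is thin, I will first compare absolute adduct areas in our paired pools.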